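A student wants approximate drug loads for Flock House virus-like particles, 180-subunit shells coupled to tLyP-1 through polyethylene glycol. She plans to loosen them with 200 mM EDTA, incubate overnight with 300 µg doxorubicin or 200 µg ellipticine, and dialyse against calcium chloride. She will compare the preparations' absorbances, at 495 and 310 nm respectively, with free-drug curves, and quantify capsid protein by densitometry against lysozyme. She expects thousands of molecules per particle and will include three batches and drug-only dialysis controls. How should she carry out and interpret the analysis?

If her loads turned out wrong despite consistent batches and clean dialysis controls, I would look at what those controls lack, namely the particle itself. It could add absorbance, especially at 310 nm. However, protein and RNA absorb little there and essentially nothing at 495 nm, and shells about 30 nm across scatter weakly. A few thousand drug molecules give a combined extinction of roughly tens of millions per molar per centimetre or more, against a rough particle contribution of a million at 310 nm and much less at 495 nm. That means an error of a few percent, unless loading is far below expectation or the sample is visibly aggregated.

The particle can also change the drug's spectrum. Stacking and binding to packaged RNA weaken doxorubicin's absorbance, while ellipticine's spectrum depends on binding and protonation. Errors of some tens of percent are plausible. They would matter for a close comparison of the two drugs, but would not turn hundreds of molecules into thousands.

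Finally, PEG-coupled subunits run above the main capsid band, so ignoring them would undercount particles and inflate the load. Including those bands deals with this, leaving the moderate uncertainty of lysozyme staining differently from capsid protein.

Her method is suitable for approximate loads. She should read clear samples within the linear range against standards in matching buffer, and subtract any residue in the drug-only controls. An empty-particle blank is an easy addition. She can convert total capsid mass to moles using roughly 44 kDa per subunit, or about 7.9 MDa of protein per shell, then divide moles of drug by moles of particles. Values in the thousands can be reported as approximate average loads, to one or two significant figures. If she later needs finer accuracy, she can release the drug into acidified solvent and read it against standards treated identically.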